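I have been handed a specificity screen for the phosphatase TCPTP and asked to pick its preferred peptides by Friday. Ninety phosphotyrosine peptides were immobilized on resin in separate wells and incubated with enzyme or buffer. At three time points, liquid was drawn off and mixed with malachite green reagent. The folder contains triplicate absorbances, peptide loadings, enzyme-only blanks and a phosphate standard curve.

Could enzyme sticking to the peptides give me false hits? It could if I were reading lost antibody staining, since bound protein can hide a phosphate that is still there. But malachite green measures phosphate released into the liquid, and binding alone releases none. I can skip masking controls and do the ordinary analysis. I will subtract the blanks, convert absorbance to phosphate with the standard curve, and fit slopes over the linear period. After checking that loadings are comparable, I will rank the peptides by rate.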